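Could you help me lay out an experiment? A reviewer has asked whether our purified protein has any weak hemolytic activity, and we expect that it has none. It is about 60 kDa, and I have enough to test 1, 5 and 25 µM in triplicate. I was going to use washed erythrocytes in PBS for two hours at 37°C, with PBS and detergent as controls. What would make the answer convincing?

The most useful addition is bovine serum albumin (BSA) at 1, 5 and 25 µM, prepared in exactly your protein's buffer. Two warm hours without protein can lyse washed cells noticeably. Your protein may prevent that loss while doing modest damage itself, so matching PBS would leave the reviewer's question open.

Put the BSA triplicates on the plate you already planned. Collect supernatants at the start and end, and read their hemoglobin absorbance. For each dose, use the corresponding BSA mean to obtain percent lysis: 100 × (test − BSA) / (detergent − BSA). Give PBS its own bar so that readers can see whether the baselines differ.

Before interpreting anything, check that the BSA wells stayed near their starting value. If they did not, adjust the BSA concentration, get fresher blood or cut the incubation time.

If your protein tracks a low BSA baseline throughout, report no detectable hemolysis up to 25 µM under these conditions. If it runs slightly higher, look for a dose trend and try a second inert protein, since it could simply be less protective.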